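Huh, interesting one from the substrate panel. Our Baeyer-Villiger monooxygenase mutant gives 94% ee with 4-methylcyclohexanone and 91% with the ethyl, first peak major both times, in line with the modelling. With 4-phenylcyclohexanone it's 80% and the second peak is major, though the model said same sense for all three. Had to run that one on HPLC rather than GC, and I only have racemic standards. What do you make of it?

My bet is that the elution order changed and the enzyme's preference didn't. Peak order doesn't carry over between a GC and an HPLC column, and can swap between close analogues even on one column. Racemic standards can't tell you which peak is which, so the model is so far untested on configuration, including for methyl and ethyl.

The quickest check is to oxidise all three ketones with an enzyme whose products have published configurations, such as Acinetobacter cyclohexanone monooxygenase, and run those on your own methods. Alternatively, find a published elution order on exactly your stationary phase with a comparable eluent. For firmer evidence, make 20 to 50 mg of the phenyl lactone, purify it, and compare its optical rotation with the literature in the same solvent. Compare the actual geometries when you do, because R and S labels can change with substituent priorities.

If the reversal holds up, it is quite plausible, since a phenyl group may not fit where a small alkyl does. I'd then remodel the Criegee intermediate for both migration outcomes, letting nearby side chains move, and try the propyl and isopropyl ketones to see where the switch begins. Until then, record it as 80% ee with configuration unassigned.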